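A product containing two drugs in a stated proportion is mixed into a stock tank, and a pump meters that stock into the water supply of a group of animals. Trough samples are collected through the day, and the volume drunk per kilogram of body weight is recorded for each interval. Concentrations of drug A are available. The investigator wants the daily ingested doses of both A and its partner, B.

Each trough concentration arises as C = S × f × R, where S is nominal stock concentration, f is pump fraction and R is that drug's recovery through tank and pipes. Hence C(B)/C(A) equals the labelled ratio times R(B)/R(A). The pump fraction cancels, but the recoveries need not. A poorly soluble drug such as trimethoprim can have R around 0.05 while its partner's approaches 1, even from fresh, uniform-looking stock. Recovery depends on the system, so measuring A cannot establish B. Assay each at the trough, then calculate its daily dose as Σ C (mg/L) × intake (L/kg).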